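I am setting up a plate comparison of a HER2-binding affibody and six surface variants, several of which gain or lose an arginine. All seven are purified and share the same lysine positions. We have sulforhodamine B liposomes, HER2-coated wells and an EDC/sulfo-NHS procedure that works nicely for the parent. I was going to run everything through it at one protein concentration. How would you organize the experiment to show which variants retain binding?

A liposome's signal depends on how many proteins it carries with their binding faces exposed, as well as on how well they bind. EDC coupling may not hold that number constant, even with identical lysines. Other substitutions, perhaps especially those involving arginine, probably change lysine reactivity or the protein's approach to the negatively charged membrane. A functional variant can then look dead. This explanation is unproven and rests on limited evidence, but you can design around the risk.

The most important step is to give all seven affibodies one shared anchor. Express each, parent included, with the same Avi-tag at an end clear of the HER2-binding surface.

Next, treat each protein at 100 µM with BirA in 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours. Clear out the unreacted biotin thoroughly. Verify near-complete labeling by SDS-PAGE shift, adding a threefold excess of neutravidin only after the sample has been boiled and cooled.

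Then use your coupling procedure to make a single lot of streptavidin liposomes. Purify and divide it, and preincubate each share with one affibody. Run a titration beginning near 1–4 nM protein with 1 µM total lipid. Because the curve can turn downward, choose a common molar loading that does not pass its maximum. Give every variant its own wells containing only blocker, as background can vary too.

Should new constructs be out of reach, two to five equivalents of NHS-biotin offer a weaker, still random alternative whose results need confirmation with uncoupled protein.

Before interpreting any blank, check size and zeta potential before and after attachment, quantify bound protein, and try capture with a polyclonal antibody. Little capture points to poor loading, but successful capture does not prove correct orientation. Finally, use SPR or BLI on uncoupled affibodies if you need affinities, since the plate measures avidity.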